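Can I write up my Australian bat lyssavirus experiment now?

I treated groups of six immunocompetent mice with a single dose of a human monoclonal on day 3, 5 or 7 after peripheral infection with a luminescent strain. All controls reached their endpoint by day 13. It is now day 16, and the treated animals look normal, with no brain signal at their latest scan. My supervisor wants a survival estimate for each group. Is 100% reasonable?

Keep following those mice for months before you quote final survival. One dose can simply postpone lyssavirus disease, even with an intact immune system. Virus can surge two to three weeks after treatment, and your animals are only 9 to 13 days past theirs. Deaths can occur as late as about ten weeks after infection, or later without CD4 T cells. You would expect healthy mice today under either delay or protection, so barely raise your forecast.

Here is how I would get a defensible answer.

First, keep imaging every animal's inoculation site, spine and brain. A dark brain can coexist with peripheral replication. If brain signal emerges or climbs, watch for illness over the following days.

Second, measure your monoclonal's half-life in mice. The fraction left is 0.5^(days since dosing/half-life). A 13-day half-life leaves about a third at three weeks, and virus can escape despite that much antibody. Getting past that date is no guarantee.

Third, keep your three groups separate and check by imaging that they cover both sides of neuroinvasion. Bet on earlier dosing, since support for the reverse is slim, but let long-term survival decide. With your group size, even a hypothetical split of two versus six survivors gives a two-sided Fisher P of about 0.06.

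Fourth, add treated mice that lack adaptive immunity. If your normal mice rebound on the same schedule, their immunity probably failed to take over.

Fifth, compare an Fc-disabled antibody of equal neutralizing potency, because losing effector functions can cost much of the protection.

Last, examine apparent cures by quantitative RT-PCR. Imaging may miss anything below roughly 10,000 transcripts per microgram of brain RNA.

Findings are mixed across labs, so test all this in your system. Boosters or vaccination may alter it, and it is never grounds for postponing human post-exposure prophylaxis.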